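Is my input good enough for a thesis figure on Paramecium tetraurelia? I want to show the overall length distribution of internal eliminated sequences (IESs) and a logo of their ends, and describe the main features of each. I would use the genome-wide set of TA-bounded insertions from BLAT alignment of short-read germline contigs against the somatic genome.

A hurried caption saying "all IESs" would be wrong, but the figure will be sound. Your approach misses around one in twenty, including some pairs spaced only a few bases apart. That becomes a problem for exhaustive inventories or claims that a particular gene lacks an IES.

You are describing the main features of a genome-wide distribution and consensus, and those survive a shortfall of that size. Plot the lengths, align the ends on their TA to build the logo, and caption both as IESs identified by assembly comparison.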